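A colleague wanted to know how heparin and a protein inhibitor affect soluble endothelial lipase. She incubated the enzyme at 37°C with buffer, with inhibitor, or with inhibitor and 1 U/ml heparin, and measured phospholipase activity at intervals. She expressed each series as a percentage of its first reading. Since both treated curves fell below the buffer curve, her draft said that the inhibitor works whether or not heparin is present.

Scaling to time zero and comparing against buffer is customary, but it assumes that heparin leaves stability untouched. Heparin at this dose can take around two-fifths off the enzyme's half-life, so even a completely blocked inhibitor could seem active.

She should repeat the experiment with a heparin-only series and, at each time, compute inhibition as 1 − (activity with both / activity with heparin only). If those curves overlap while falling faster than buffer, heparin has blocked the inhibitor and hastened decay. The added series also tests the destabilization itself, which has had little replication.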